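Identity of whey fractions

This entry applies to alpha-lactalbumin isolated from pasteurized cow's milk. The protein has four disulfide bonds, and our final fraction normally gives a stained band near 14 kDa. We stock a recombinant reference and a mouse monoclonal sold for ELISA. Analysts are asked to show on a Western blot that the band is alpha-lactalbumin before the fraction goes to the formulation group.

A monoclonal can leave a lane blank even when it holds plenty of target. Antibody 1C4 can do this with non-reduced Ara h 2 from roasted peanuts, although it sees reduced natural protein and non-reduced recombinant. Neither disulfide content, ELISA performance nor a positive reference therefore justifies omitting reductant.

1. Prepare 4× buffer (200 mM Tris at pH 6.8, 4% SDS, 40% glycerol, trace bromophenol blue) with and without 300 mM DTT, to isolate the effect of reduction.
2. Mix fraction and reference separately with each buffer at 3:1, since they may behave differently. Heat at 95 °C for 10 minutes.
3. Run 2 µg per lane, separating treatments because DTT spreads.
4. Coomassie-stain one gel to verify loading, and immunoblot its duplicate. Add a polyclonal blot if available, as it samples several epitopes.
5. Keep the condition that detects the milk protein, because that is what you are identifying. Do not convert intensities into relative amounts.

The warning rests on one antibody and allergen. Others require intact disulfides, so always check both treatments initially.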